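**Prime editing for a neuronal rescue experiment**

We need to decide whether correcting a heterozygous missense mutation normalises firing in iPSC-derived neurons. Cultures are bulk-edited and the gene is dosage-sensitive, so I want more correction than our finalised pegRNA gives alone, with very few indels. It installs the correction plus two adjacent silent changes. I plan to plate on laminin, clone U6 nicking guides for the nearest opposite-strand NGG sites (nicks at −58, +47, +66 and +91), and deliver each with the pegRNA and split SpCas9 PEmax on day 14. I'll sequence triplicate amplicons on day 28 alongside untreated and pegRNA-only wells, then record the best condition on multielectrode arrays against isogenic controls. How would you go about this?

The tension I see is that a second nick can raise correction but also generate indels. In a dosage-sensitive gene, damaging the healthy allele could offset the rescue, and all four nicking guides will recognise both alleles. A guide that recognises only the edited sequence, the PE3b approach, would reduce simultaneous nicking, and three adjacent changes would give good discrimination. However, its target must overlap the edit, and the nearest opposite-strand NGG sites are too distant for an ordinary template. Must the nicking guide have an NGG, though? The SpCas9 in PEmax also accepts NAG, albeit weakly, and those sites have not been searched. The goal is extra correction with very few indels, so a slow nick confined mostly to edited DNA could serve better than a strong, indiscriminate one. Such a guide might do nothing, but trying it costs only a clone and a few wells, with no change of editor or pegRNA.

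I would therefore look on the edited sequence's opposite strand for NAG targets overlapping the changes, preferring those where the edit makes the PAM or lies within about ten bases of it, and add any to the four-guide screen. Low indels alone could simply mean inactivity, so I would require more indel-free, normal-coding reads than the pegRNA alone gives, then record the low-indel condition with the best correction-to-indel ratio.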